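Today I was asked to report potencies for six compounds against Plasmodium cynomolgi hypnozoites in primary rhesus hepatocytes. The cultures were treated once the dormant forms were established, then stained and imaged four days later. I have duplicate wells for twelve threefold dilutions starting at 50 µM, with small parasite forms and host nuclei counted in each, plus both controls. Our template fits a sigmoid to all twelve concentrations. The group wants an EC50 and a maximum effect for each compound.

Before using the template, I need to ask whether these cells could still dispose of damaged parasites. In vivax cultures, clearance often fails at host-toxic doses, so counts fall and then rise again. A sigmoid forced through that rise can understate maximum effect and shift the EC50. The mechanism is unproven and I cannot assume cynomolgi behaves alike, so I will look in my own data.

I will plot inhibition, 100 × (vehicle − test)/(vehicle − positive control), alongside nuclei loss. Next I will find CC20, the concentration that removes 20% of nuclei, or report it as above 50 µM if it is never reached. Points showing both toxicity and returning parasites come out of the fit but stay on the graph. If parasites return over healthy cells, I will check precipitation, dispensing and segmentation instead.

I will call a compound selective only if it inhibits reproducibly where nuclei are preserved, since even 15–20% cell loss can lower counts nonspecifically. For later single-dose screens, I will ask that toxic wells be repeated at lower concentrations even when parasite numbers look untouched.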